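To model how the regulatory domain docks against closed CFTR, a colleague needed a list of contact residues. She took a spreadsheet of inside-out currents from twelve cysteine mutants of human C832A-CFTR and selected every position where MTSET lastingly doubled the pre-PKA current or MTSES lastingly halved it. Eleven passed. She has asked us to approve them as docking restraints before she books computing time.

The C832A background can pass both filters unaided. MTSET multiplies its current by two to three irrespective of PKA, and 50 µM MTSES inhibits it heavily and permanently. Her restraints could therefore be spurious. These effects are not reported consistently, so she should obtain matched parent recordings before docking. She should discard the MTSES criterion, compute leak-subtracted I(after MTSET)/I(ATP alone), and retain only positions significantly exceeding the parent, often around ten- to twentyfold over baseline. Even those are only candidate contacts, since an adduct can disturb neighboring residues.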